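Can a real change vanish in a ratio, or a false one appear?

To locate a protein on yeast DNA, researchers tether a nuclease to it and compare its cutting with untethered nuclease. Some mutants make extra untethered nuclease, so steady binding seems weaker. Any quotient reports on its control as much as on its subject.

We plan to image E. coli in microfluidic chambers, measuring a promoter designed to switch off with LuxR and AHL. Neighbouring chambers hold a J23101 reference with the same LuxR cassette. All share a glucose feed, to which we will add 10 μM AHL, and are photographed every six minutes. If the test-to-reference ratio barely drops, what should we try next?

Here too, the intervention reaches the control.

| Role | Yeast | Chambers |
|---|---|---|
| Subject | Tethered nuclease | Switch |
| Control | Untethered nuclease | J23101 |
| Disturbance | Mutation raises control | Induction may lower control |
| Error | False loss | Hidden loss |

Two falling signals would cancel, and we might discard a working switch.

LuxR plus AHL can repress J23101 in bulk culture, so suspect it on the chip before redesigning. Plot each signal separately. Since the shared feed makes AHL unavoidable, normalise to J23101 cells lacking LuxR, and measure the cassette's burden separately without AHL. Retain the original reference only as a diagnostic: if repressed, it should dim on induction while the LuxR-free one holds.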